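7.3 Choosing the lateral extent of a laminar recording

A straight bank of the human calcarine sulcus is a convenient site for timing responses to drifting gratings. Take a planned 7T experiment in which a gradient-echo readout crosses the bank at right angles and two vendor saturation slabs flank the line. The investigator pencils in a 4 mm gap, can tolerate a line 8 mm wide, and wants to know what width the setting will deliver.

The line will be wider than the gap. Some human 7T set-ups deliver about 7–9 mm at this setting, whereas others must overlap the slabs to do so. Broad slab transitions are the likely reason. Since all residual signal across the slice enters a scan without phase encoding, width must come from a measured profile.

Shim and adjust transmit voltage at the bank. With the gap at or just above +4 mm, acquire phase-encoded FLASH with and without saturation (0.39 × 0.39 × 3 mm, TE/TR 25/250 ms, 15°). Average ten central profiles, and determine full width at half maximum, leakage outside that width and retained centre signal.

Reducing the gap narrows an overly broad line at the expense of its own signal, so proceed in steps and enter overlap only while the centre retains enough. Four custom bands, which demand pulse programming and roughly triple SAR, are reserved for lines near 4 mm. This investigator should keep the vendor slabs and use the widest tested gap that gives 8 mm or less with adequate centre signal.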